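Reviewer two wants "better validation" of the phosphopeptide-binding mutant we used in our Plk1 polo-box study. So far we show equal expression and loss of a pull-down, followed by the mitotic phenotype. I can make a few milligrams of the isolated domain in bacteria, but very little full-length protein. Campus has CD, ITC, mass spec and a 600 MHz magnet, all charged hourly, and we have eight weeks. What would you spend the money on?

I'd spend it on CD and ITC of the isolated wild-type and mutant domains, plus a quick intact mass check and one pair of NMR spectra. The reviewer most likely wants evidence that the mutant has lost binding while remaining folded, since a misfolded protein could also express normally and fail your pull-down.

Use the first three weeks to purify both side by side with nitrogen-15 labelling, keeping the gel filtration traces as evidence against aggregation. Order an established polo-box phosphopeptide and its unphosphorylated counterpart now, at 95% purity or better, because delivery may be your slowest step.

For CD, use about 0.2 mg/mL in a 1 mm cell in low-chloride phosphate buffer, then melt from 20 to 90 °C at 1 °C per minute. Matching spectra and melting temperatures within 2 to 3 °C make a good case for an intact fold. The melt matters because a mutant can look normal at room temperature yet be unstable at 37 °C.

For ITC, start with 20 µM protein and 200 µM peptide at 25 °C, in duplicate, with unphosphorylated peptide and peptide-into-buffer controls. Each run takes about 0.2 mg in a small-cell instrument. Match the buffers and check the peptide's pH, as residual TFA produces misleading heats. Run wild type the same day so that a flat mutant trace is interpretable.

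The polo-box domain also contacts and regulates the kinase domain, and a pocket mutation could disturb that surface without changing the CD. Compare ligand-free HSQC spectra under identical conditions at 100 µM or more. A close overlay is reassuring. If existing assignments place shifts at that interface, avoid attributing the phenotype solely to lost binding. Assigning from scratch is unrealistic in eight weeks. If labelling fails, a 1D proton comparison checks tertiary packing cheaply. If your mutant proves unstable or widely perturbed and isn't the standard H538A/K540M, repeat the key experiment with that one.

Skip purifying full-length protein. Instead, immunoprecipitate both versions from mitotic cells and assay them on casein alongside a kinase-dead control, then image their centrosome and kinetochore localisation. Unchanged activity with impaired targeting argues against altered kinase regulation and connects the biophysics to your phenotype. This should leave two weeks for writing.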